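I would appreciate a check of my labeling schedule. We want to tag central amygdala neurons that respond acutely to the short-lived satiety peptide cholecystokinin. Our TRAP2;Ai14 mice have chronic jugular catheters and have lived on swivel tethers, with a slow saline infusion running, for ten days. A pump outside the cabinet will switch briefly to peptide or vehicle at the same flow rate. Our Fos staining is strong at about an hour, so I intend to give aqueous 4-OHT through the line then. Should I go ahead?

Dosing near peak Fos is the standard choice, and its weakness is that it also captures neurons activated by administering the stimulus. That matters when a mouse is restrained and injected, as with paw formalin, because the central amygdala responds to the procedure. In that setting, a delay of roughly five hours lets the brief procedural response pass while the lasting pain response remains.

Your peptide enters through an established line, driven from outside the cabinet. The animals are neither touched nor punctured, so that source of unwanted labeling is absent. Waiting five hours would only risk missing a short-lived response. Go ahead as planned.

1. Leave the mice undisturbed that day, and run peptide and vehicle animals at the same clock time.
2. Deliver 4-OHT at about one hour, using a dose and formulation validated for intravenous use.
3. Once the reporter has accumulated, count each amygdala subdivision at matched levels on both sides.
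4. Test whether peptide labeling exceeds vehicle labeling, with the animal as your unit of analysis.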